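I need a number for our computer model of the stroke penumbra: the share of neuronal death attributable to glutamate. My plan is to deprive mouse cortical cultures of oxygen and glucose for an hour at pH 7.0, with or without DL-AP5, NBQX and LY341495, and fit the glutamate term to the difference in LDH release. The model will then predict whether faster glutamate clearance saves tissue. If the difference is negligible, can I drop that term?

A hasty fit would set glutamate's contribution to zero while one of its targets remained unblocked. Glutamate binds the proton-gated channel ASIC1a and enlarges its currents at pH 7.0. In transfected cells, the L-isomer in DL-AP5 does too, so it could also interfere with your assay. Even with pure D-AP5, your cocktail raises extracellular glutamate severalfold and worsens ASIC1a-dependent death in deprived mouse cortical cultures at this pH.

Collect the calibration data this way:

1. Use 50 µM D-AP5 with 10 µM each of NBQX and LY341495. Match pH within 0.02 units after adding them.
2. Run the hour of deprivation at pH 7.4 and 7.0, with and without blockers.
3. Most importantly, repeat every condition in Asic1a-knockout neurons or with 100 ng/ml of the inhibitor PcTX-1. Knockout largely prevents the added harm, and PcTX-1 suppresses injury.
4. Measure LDH, live/dead staining and medium glutamate.

The extra glutamate may drive death or leak from dying cells, so its concentration cannot supply a causal coefficient. Keep the glutamate term, add an ASIC1a pathway that glutamate potentiates, and fit to all eight conditions.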